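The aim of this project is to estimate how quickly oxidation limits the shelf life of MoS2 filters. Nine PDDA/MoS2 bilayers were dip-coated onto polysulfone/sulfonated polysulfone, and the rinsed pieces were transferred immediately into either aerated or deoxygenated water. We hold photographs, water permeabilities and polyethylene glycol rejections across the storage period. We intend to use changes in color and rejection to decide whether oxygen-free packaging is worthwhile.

Fading and leakage arise when MoS2 changes chemically, but also when it simply leaves the support. Our pieces were immersed without any drying, and such coatings can lift away as a brown film. Fitting an oxidation rate to these records could therefore mistake poor adhesion for chemistry.

We will first examine the photographs and jars for bare patches and floating material. The main analysis will use new pieces, dried for 10 minutes at 60 °C between the final rinse and immersion. Drying will remain partial, since dehydrating the support destroys its permeability. With free PDDA, we expect to give up around two fifths of the flow.

Because this treatment rests on limited visual evidence, undried pieces will be soaked alongside as a check. We will also calculate permeability, volume/(area × time × pressure), for bare and coated supports with and without heating. Any drying loss beyond the bare support's will suggest restacking.

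Only for coatings that remain attached will we compare steady-state rejection over time between aerated and deoxygenated storage. That comparison will determine the packaging decision.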